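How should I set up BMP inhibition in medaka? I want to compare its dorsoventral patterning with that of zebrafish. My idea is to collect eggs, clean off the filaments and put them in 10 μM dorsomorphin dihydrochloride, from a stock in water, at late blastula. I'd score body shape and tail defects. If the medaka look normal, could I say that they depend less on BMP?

Not from that design, because your eggs would still have their chorions. In zebrafish, this treatment moderately dorsalizes dechorionated embryos and does much less to intact ones, with the second observation being less certain than the first. Whether medaka behave likewise is unproven, so take chorion removal as your starting point and build in a check.

Prepare a 10 mM stock in water and store it in aliquots at −80°C. Divide one batch of eggs, and dechorionate half before late blastula using a standard medaka hatching enzyme procedure. Split each half again, giving one part 1 μL of stock per mL and the other an equal volume of water. Compare axis shape at early somite stages and tails later, going by medaka stages rather than zebrafish hours.

If both drug groups are clearly and equally dorsalized and the controls are normal, you can use intact eggs from then on. If neither responds, verify the stock on dechorionated zebrafish before exploring doses in medaka. If the dechorionated group responds more strongly, remove the chorions throughout your species comparison.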